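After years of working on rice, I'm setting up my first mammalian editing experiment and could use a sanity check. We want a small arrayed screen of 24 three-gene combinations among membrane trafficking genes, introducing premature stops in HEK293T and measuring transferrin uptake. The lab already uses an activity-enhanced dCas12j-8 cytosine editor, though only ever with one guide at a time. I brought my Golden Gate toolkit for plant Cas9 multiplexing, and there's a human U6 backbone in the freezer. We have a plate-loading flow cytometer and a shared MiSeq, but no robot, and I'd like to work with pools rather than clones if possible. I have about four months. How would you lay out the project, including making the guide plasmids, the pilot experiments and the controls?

I'd use one plasmid per combination, carrying a single U6-driven three-guide array, and assay sorted pools. Efficiency is your main risk: HEK293T is roughly triploid, so even 80% editing per allele gives only about 13% complete triple knockouts if alleles edit independently.

In month one, test three or four guides per gene. Look for TTN PAMs placing CAA, CAG, CGA or antisense-targeted TGG codons within your editor's window, in early shared exons. Start with 500 ng DNA per 24-well transfection, at 2:1 editor to guide, and sequence amplicons on day four.

In month two, pilot two combinations, then build the rest. Use Golden Gate to assemble annealed oligos after human U6, with the Cas12j-8 repeat before each spacer and a terminator at the end. Leave out your plant toolkit's tRNAs and ribozymes, since this editor can use plain arrays in HEK293T despite its inactive RuvC site. Spacer sets may differ, so compare the pilot arrays with each guide alone and the three plasmids mixed, at equal total guide DNA. If only the array trails, try reordering spacers or adding a terminal repeat or 3′ ribozyme, with three U6 cassettes as the fallback.

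In month three, run three independent replicates. Sort for a transfection marker at 48 hours and assay around day seven. Serum-starve for 30 minutes, pulse with 25 µg/mL fluorescent transferrin for five minutes at 37°C, chill and acid-wash. Include nontargeting, single-gene, AP2M1-depleted and 4°C controls, stain surface receptor separately, and sequence every pool.

Reserve month four for confirming hits with independent guides. If pilot editing is weak, switch promptly to Cas9 nuclease or CRISPRi.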